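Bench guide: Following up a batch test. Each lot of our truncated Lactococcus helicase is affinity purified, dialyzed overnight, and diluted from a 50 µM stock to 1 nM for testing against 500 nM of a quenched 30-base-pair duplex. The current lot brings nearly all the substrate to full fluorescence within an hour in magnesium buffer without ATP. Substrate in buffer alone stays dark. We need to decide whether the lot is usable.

The duplex outnumbers the enzyme five hundred to one. Nucleotide retained by a helicase core can matter when protein is in excess over DNA, but here even one per subunit supplies only about 1 nM, far too little to open 500 nM duplex. There is also too little protein to melt the DNA by coating it. Proceed with the standard nuclease check.

1. Sample the reaction at several times and run a denaturing gel beside untreated substrate. Shorter labeled products demonstrate cleavage, which fluorescence alone cannot distinguish from unwinding.

2. Repeat with EDTA in excess over magnesium. Most common nucleases need a divalent metal, although the gel remains the deciding evidence.

3. Test a previously accepted lot with the same reagents, to confirm that the fault belongs to this preparation.

4. If cleavage is confirmed, repurify by ion exchange or size exclusion and assay individual fractions, since the contaminant may elute near the helicase.

5. Release the lot only when the DNA stays intact and ATP-driven unwinding is demonstrated.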